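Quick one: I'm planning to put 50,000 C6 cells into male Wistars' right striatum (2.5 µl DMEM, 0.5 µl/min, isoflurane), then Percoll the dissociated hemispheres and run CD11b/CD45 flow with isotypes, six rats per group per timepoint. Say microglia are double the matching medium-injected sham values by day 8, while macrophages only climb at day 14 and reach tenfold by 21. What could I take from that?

You could conclude that the tumour drives an early expansion of microglia (CD11b-positive, CD45-low), followed by a later, steeper accumulation of macrophages (CD11b-positive, CD45-high), provided the differences stand clear of the scatter among your six rats.

The needle wound does activate microglia and admit some blood cells, but your shams have the same surgery, volume and recovery time, so that contribution is already in your baseline. The timing also argues against injury, since recruitment to a small stab wound peaks within days and subsides, whereas your macrophages rise in weeks two and three as the tumour grows. I'd report it as a tumour-associated sequence, with microglia responding first.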